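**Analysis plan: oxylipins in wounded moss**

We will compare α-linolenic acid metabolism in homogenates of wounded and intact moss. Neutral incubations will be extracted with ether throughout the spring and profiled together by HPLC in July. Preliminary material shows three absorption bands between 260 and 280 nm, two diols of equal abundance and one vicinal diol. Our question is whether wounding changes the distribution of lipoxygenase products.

We will keep the main extracts out of methanol during storage. After extraction with minimal acid, drying and unheated evaporation, each will be sealed under argon in amber glass with about 1 mL of dry acetonitrile and held at −80°C.

The preliminary pattern suggests a leukotriene A-type epoxide, and the 15,16-epoxytriene from this substrate apparently lasts far longer than leukotriene A4, even through extraction. Methanol would gradually convert it into a 1:1 pair of 9-methoxy-16-hydroxy compounds. We could mistake these for wound metabolites, while diol totals would understate epoxide production.

That longevity is inferred from a single enzyme system, and acetonitrile storage has not been validated. We will therefore compare fresh, acetonitrile-stored and methanol-stored portions from both treatments, keeping methanol exposure brief during derivatization. GC/MS of the silylated methyl esters will distinguish adducts, with a mass of 410, from diols, with a mass of 468.

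An equal methoxy pair accumulating only in methanol will indicate surviving epoxide. We will report any adducts as artifacts and sum them with the hydrolysis diols before comparing treatments.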